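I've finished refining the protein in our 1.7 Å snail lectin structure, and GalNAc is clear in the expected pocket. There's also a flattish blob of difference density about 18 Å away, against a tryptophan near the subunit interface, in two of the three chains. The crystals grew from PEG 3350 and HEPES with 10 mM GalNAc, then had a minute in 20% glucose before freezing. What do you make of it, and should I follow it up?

My best bet is glucose from the cryoprotectant. At 20% it is about 1.1 M, a minute is ample for it to diffuse in, and sugars readily stack against tryptophan. It could mark a real secondary site, but binding at that concentration says little about biology. I'd give it an afternoon of modelling and one more dataset.

The other candidates are weakly bound GalNAc, PEG and HEPES. At 1.7 Å, glucose should show an equatorial O4, possibly with both anomers, whereas GalNAc has an axial O4 and an acetamido arm. PEG usually makes a smooth sausage or horseshoe, and HEPES should have a strong tetrahedral sulfonate peak. Refine each in turn, then compare residual density, hydrogen bonds and B factors against the surrounding atoms, and validate any sugar in Privateer. Keep your current map, since it is free of ligand bias.

Display the symmetry mates too. If packing blocks the third site, two out of three is unremarkable. If a neighbour helps form both occupied sites, they may exist only in the crystal.

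The cleanest test is to freeze a crystal in mother liquor with GalNAc and 20 to 25% ethylene glycol, avoiding glycerol, which often occupies sugar sites. If the blob vanishes, glucose is the likely answer. On the same trip, collect from another soaked in 100 to 200 mM GalNAc without glucose, to see whether that fills the site. Density unchanged in both points to PEG or HEPES.

Don't rule out glucose because it was negative on an array or in inhibition assays. Tethered sugars miss pockets that bury the anomeric hydroxyl, and competition reports only on sites holding the reporter. If glucose fits, see whether O1 points inward. Before calling it a non-binder or using it as a control, titrate free glucose by ITC with GalNAc saturating in both cell and syringe, subtracting dilution heats.

I'd go further only if GalNAc binds there, glucose binds in solution, or the tryptophan and its polar neighbours are conserved in related lectins. In that case, disable the primary site and measure binding by NMR or ITC with and without the tryptophan mutated, checking that the oligomer survives. If the density stays ambiguous, leave it unmodelled and mention it in the paper.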